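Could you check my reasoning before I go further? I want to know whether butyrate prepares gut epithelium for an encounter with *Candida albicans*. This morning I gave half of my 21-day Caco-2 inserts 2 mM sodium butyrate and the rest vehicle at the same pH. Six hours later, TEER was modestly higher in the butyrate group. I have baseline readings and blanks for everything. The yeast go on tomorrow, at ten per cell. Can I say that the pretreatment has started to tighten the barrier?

Yes, provided the difference holds across replicates. A rise over six hours becomes misleading when live yeast share the chamber with the cells. They push resistance up whether or not the junctions are sound, perhaps because they settle and multiply on the monolayer. Your inserts have not yet been inoculated, so today's readings carry their ordinary meaning.

Go ahead with the standard analysis. Subtract the blank from each reading and multiply by membrane area to obtain Ω·cm². Express each insert as a percentage of its own baseline, then compare butyrate with vehicle. Check that both groups were read at the same temperature, since cooling increases resistance, and repeat on independent passages. A consistent gain over vehicle supports a tighter barrier to ions, and you need no additional assay to report it.

Take another reading just before inoculation to confirm that each monolayer meets your acceptance threshold. Once the yeast are in, follow those first hours by Lucifer Yellow flux. Today's comparison can rest on TEER.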